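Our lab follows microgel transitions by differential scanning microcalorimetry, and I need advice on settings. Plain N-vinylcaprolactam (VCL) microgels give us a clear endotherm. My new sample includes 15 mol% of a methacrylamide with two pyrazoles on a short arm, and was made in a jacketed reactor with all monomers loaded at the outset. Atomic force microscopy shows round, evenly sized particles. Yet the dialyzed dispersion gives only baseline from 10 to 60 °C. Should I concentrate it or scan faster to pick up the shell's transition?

The calorimeter may be correctly telling you that there is no shell. Your endotherm comes from poly(VCL) losing its water. Although a fast comonomer might be expected to form a core that VCL then coats, one with pyrazoles this near the chain can keep VCL out altogether. At your feed, nearly pure comonomer spheres are quite plausible, and microscopy would not reveal the difference. Greater sensitivity would not help.

Start with composition. Dry some dialyzed product thoroughly, weigh out m grams, and take it up in CDCl₃ with s moles of benzyl benzoate. Collect a fully relaxed proton NMR spectrum and look for poly(VCL) resonances. Pick a pyrazole resonance beyond 6 ppm that is free of the standard's peaks.

Next, divide each integral by the number of protons it represents, calling the pyrazole result P and the standard's result S. The sample holds n = sP/S moles of comonomer. With comonomer molar mass M, and crosslinker ignored, it holds v = (m − nM)/139.2 moles of VCL. Your actual comonomer fraction is n/(n + v).

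Then obtain hydrodynamic diameters at 20 and 50 °C. If they match and poly(VCL) resonances are absent, return to the reactor. If VCL is abundant, concentrating the sample to find a broad transition is reasonable. Watch for growing size and polydispersity, because clumping can hide shrinkage.

For a new synthesis, choose a long-spacer pyrazole methacrylate if you can, since these generally incorporate as fed at 5–15 mol%. Otherwise, lower the feed or start VCL and crosslinker alone and inject the comonomer roughly three minutes later. Expect a smaller excess of comonomer, and let NMR guide the timing. These remedies are established for only a handful of monomers, so analyze every new batch.

Finally, image the replacement particles, as late injection can change their shape. Verify that warming changes turbidity and weakens poly(VCL) signals in D₂O, and that both recover on cooling. Then repeat the calorimetry.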